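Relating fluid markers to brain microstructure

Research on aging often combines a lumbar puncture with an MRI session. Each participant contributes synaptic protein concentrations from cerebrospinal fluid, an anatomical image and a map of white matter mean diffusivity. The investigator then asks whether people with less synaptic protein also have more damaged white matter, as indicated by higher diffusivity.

Account for the ventricles before inferring biology. Their enlargement may both dilute proteins and raise measured diffusivity by mixing fluid into voxels, even with anisotropy thresholding and adjustment for white matter volume.

Take the standardized residual of ventricular volume regressed on intracranial volume. For each protein and region, model diffusivity with and without this covariate in the same participants, comparing slopes and confidence intervals. A slope that persists is independent of ventricle size. One that falls markedly cannot be disentangled from enlargement, which may itself reflect real degeneration.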